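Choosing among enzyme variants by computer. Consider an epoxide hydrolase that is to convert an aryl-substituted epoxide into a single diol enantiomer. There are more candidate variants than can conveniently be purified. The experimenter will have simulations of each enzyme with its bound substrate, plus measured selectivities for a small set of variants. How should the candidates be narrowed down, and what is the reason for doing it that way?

Any simulation score should first reproduce known variants on the same substrate. It must recover both enantiomeric preferences and outdo always choosing the more common one.

The reason is empirical. The usual score, the frequency of near-attack conformations, gives the wrong enantiomer about half the time for limonene epoxide hydrolase with cis-stilbene oxide, regardless of added sampling. Why remains open. Ring clashes and orbital alignment may matter only at the transition state, which these simulations never visit, or the force field may position the aromatic substrate badly. Whether other enzymes, other bulky substrates or force fields besides Yamber3 share the failure is unknown, hence the local test.

Density functional theory comparison of the two transition states gets the direction right in that system, on scant evidence from highly selective enzymes. It needs the same test. Only the gap's sign is useful, because its size errs by roughly 5 kJ/mol, and weak selectivity undermines even the sign.

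Filter on counts that pass. Otherwise, measure selectivity, using validated transition-state calculations at most to nominate a few candidates.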